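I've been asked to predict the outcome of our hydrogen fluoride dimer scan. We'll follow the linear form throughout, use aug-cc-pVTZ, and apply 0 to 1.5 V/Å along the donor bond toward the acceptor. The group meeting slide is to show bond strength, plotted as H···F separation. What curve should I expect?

My instinct says stronger means shorter, but that treats where something sits as a measure of how hard it is to remove. An external force can deepen a minimum while scarcely shifting it.

That alone doesn't give me the curve. For this dimer, though, the separation is known to plateau up to around 2 V/Å, while polarization strengthens binding beyond about 0.5. So I expect a nearly flat line, and an audience wrongly deciding that nothing happens.

The slide needs binding energy instead. I'll optimize aligned HF monomers at every field and plot their summed energy minus the dimer's, using extrapolated CCSD(T). That should change little at first, then climb. Underneath I'll put the donor red shift, with free HF as a control, since it moves roughly 80 cm⁻¹ per V/Å by itself. If the shift suggests strengthening at 0.5 V/Å and the energy doesn't, I'll report the energy's answer.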